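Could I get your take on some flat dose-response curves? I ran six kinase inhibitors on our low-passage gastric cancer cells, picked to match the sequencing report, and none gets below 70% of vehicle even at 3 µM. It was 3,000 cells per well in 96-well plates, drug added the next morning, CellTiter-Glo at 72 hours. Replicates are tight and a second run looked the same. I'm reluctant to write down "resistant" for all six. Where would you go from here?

I'd hold off on "resistant" too. My first suspicion is that the cells barely divide during the assay. Low-passage cultures can take four days or more to double, and if vehicle wells grow only 1.4-fold, complete arrest reads as about 70%. Six drugs sharing a floor fits that nicely.

Read one plate with CellTiter-Glo at dosing and compare it with vehicle at 72 hours. If there are fewer than about two doublings, extend to six or seven days, refreshing drug and medium every three. Try 1,000, 3,000 and 6,000 cells per well, since sparse cells stall and crowded ones plateau. Calculate GR values, which correct for growth rate, and include 1 µM staurosporine as a killing control.

If growth is good, blot for target phosphorylation, phospho-ERK and phospho-AKT after two hours of drug. An uninhibited target points to the compound or dosing, which a known sensitive line will test. An inhibited target with persistent downstream signaling suggests bypass, so reduce any EGF, FGF or insulin in the medium.

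Also confirm that this passage still carries the reported alterations at the expected levels, because fibroblasts or normal epithelium can take over. If it doesn't, return to an earlier vial. If verified tumor cells keep dividing with the target shut down, you can call them resistant.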